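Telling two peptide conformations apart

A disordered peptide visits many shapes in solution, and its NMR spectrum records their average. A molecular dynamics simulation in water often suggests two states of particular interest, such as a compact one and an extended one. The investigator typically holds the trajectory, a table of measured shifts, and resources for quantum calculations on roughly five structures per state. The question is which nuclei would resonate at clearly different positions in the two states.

A constant error cancels when two states are subtracted, but scatter among snapshots does not. Each snapshot freezes a different water arrangement, and with so few snapshots, retaining those waters can obscure most differences between states. Use continuum solvent alone, accepting that amide proton shifts will be too low.

1. Select a representative frame for each state and its four nearest neighbors, within about 2 Å RMSD.
2. Relax each peptide with PM7 inside a frozen first water shell, then remove all waters.
3. Apply UCBShift-X, SPARTA+ or PPM first. These inexpensive predictors cover fewer nuclei but tend to discriminate at least as well as DFT.
4. Compute GIAO shieldings in COSMO (ε = 78.4). Functional and basis matter little for discrimination, and ωB97X-D3/cc-pVDZ is a reasonable choice. For large peptides, treat each residue in a capped fragment containing all residues within 4 Å.
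5. Convert to shifts with δ = σ(reference) − σ + δ(reference).
6. Calculate S = |mean_A − mean_B| / √[(s_A² + s_B²)/2], where s is the standard deviation within a state. Accept S above 3.29, corresponding to under 10% overlap between Gaussians of equal width.
7. Score every nucleus, since element and atom type are unreliable guides and changes in backbone φ help only slightly.

Expect most nuclei to fail. Examine the numerator and denominator separately to learn why, and prefer nuclei that several methods select. Be cautious with amides that trade a hydrogen bond to water for an internal one, because their continuum error may not cancel. Measured shifts average over all conformations, so use them only to reveal systematic offsets.

The evidence is limited, findings differ among laboratories, and sharper separation does not prove greater accuracy. Test the advice by scoring a few residues with and without waters. Good absolute amide proton shifts probably require averaging many water arrangements per conformation.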